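"No band, no active enzyme" is an easy misreading of a hydrogenase gel. These enzymes stain by consuming hydrogen, and some forms that show nothing under dilute gas stain strongly under pure hydrogen, probably because they need more to work or reactivate. Whenever requirements differ, a single weak input can make a difference of degree look absolute.

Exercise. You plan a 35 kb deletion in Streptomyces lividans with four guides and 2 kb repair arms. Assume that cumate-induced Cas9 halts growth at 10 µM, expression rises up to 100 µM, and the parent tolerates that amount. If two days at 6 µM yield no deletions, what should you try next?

Solution. Every guide has faced the same low setting, which cannot separate weak from inactive. The guides correspond to the enzyme forms and induction to the gas supply, so rejecting all four could waste workable ones.

A gel can sit under pure hydrogen until bands appear, but cells cannot make abundant Cas9 indefinitely. They may not need to. Myxococcus xanthus recovers from a brief exposure well beyond its growth limit, which can rescue weak guides, probably by relieving a Cas9 shortage.

Test whether Streptomyces does too. Keep the guides, grow without cumate, wash, and induce for one generation at 25, 50 or 80 µM. Plate without inducer, including uninduced and 6 µM controls. Count survivors, screen about 300 colonies per condition, and adopt the dose with the best confirmed deletion frequency and adequate survival.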